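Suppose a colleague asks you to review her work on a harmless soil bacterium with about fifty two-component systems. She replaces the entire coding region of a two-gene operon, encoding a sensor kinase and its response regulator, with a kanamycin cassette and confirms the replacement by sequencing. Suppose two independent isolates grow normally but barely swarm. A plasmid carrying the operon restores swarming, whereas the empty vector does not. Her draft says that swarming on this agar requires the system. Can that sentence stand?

Data like these arise when a mutation takes away something that cells need to spread and a plasmid supplies it again. They can also arise when a mutation removes half of a signalling pair and leaves the other protein unpartnered. Complementation then restores the function and the partnership together, so rescue cannot show which mattered. With one kinase–regulator pair in Burkholderia, a cassette in either gene impairs swarming, yet cells with both genes disrupted swarm vigorously. That is why a claim about a whole system normally needs a strain lacking both proteins.

Your colleague already has that strain. Her cassette replaces both coding sequences, so neither protein remains to act alone, and there is no further mutant to build. The review can follow the ordinary course.

1. Read the sequencing records to confirm that both genes are gone from each isolate, since the interpretation rests on that.
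2. Check that the parent and both isolates were assayed on the same batch of agar, with replicate cultures, and measured before any swarm reached the rim. A covered plate hides differences.
3. Confirm that the isolates agree and that their growth matches the parent's. Agreement makes a stray second mutation unlikely, and normal growth argues against general sickness.
4. Compare the complemented mutant with the mutant and parent carrying empty vector. This separates the effect of the genes from that of the plasmid and antibiotic.
5. Check that selection was maintained, because plasmids can be lost quickly and weaken the apparent rescue.
6. Make sure the draft gives the medium and temperature, since the conclusion applies to those conditions.

Removing both proteins impairs swarming, and restoring both genes repairs it. With those routine records in order, approve her statement that the system is required for swarming on this agar.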